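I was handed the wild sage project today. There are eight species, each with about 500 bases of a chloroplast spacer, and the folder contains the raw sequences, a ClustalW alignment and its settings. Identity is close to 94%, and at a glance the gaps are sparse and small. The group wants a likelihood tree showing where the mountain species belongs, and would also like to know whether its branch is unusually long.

My first impulse is to model the indels, since sequences this close ought to align well. But that model needs every column to be homologous, with no more than one insertion. ClustalW can collapse neighboring gaps into mismatches between unrelated bases, and the model would then supply a fictitious history. This happens enough at 94% to use up the entire topological gain. I couldn't spot it from identity or gap fraction, which barely shift.

So I'll place the mountain species with gaps as missing, expecting to be only a little better off. If substitutions and gaps were each around 2%, I might lean the other way.

The long branch is a different question. Modeling indels can still cut branch score distance by something like a tenth, with both trees normalized to an average branch of one. That makes it my candidate for relative lengths, though a whole-tree score guarantees nothing about one branch.

I also need a histogram of gap lengths, because the model treats a run of gap columns as repeated events. Mostly three-base gaps would leave almost no topological gain even if perfectly aligned, and a long tail could do real damage. Either would hurt the lengths too.

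Can I check all this for sage? I'll simulate spacer families on known eight-tip trees, delete the gaps, and realign using the saved settings. It is the realigned output that must match our identity and gap fraction, since compression can conceal gaps. Then I'll run both methods on both true and realigned sets, turn their topology success rates into 100 × (indel − missing) / max(indel, missing), and bootstrap across simulated trees. The realigned comparison decides.

That seems worth doing, as my expectations rest on small simulated trees with one aligner and one single-residue model. If the margin is a few percent and our two trees disagree, I'll call the placement uncertain.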